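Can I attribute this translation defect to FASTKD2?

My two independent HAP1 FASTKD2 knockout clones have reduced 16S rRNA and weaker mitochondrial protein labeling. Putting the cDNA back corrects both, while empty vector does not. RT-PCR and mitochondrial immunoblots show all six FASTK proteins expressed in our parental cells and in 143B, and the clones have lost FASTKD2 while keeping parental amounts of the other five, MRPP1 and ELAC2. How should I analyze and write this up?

Yes, you can treat this as an ordinary single knockout.

The time to hesitate is when nobody has measured the family in the starting cells. Some HAP1 stocks have no detectable FASTKD2, while others appear to express it, and those mixed findings mean each lab has to test its own. In a stock without it, targeting FASTKD2 removes nothing, and targeting a relative leaves two members missing. Interpretation also gets harder when an edit pushes another family member up or down.

Your expression data settle both matters. The parent expresses all six alongside a positive-control line, and only the target changes in the clones. You have no reason to switch lines or restore a paralog, so proceed as usual.

1. Document the edit in each clone, and show the FASTKD2 band in the parent, its loss in the knockouts and its return on rescue.

2. Normalize 16S rRNA to a stable reference, and express it relative to parental cells from the same experiment. Show each clone separately, with variation across independent cultures.

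3. Normalize the labeling signal to protein loading and make the same comparison. This measurement carries your functional claim, because RNA abundance alone does not establish how much protein is made.

4. Compare each rescued clone with its empty-vector counterpart, and report effect sizes with confidence intervals. Recovery in both clones argues strongly against an off-target edit or a clonal quirk.

5. Include the family expression panel and the source of your stock, so readers whose HAP1 cells behave differently can compare backgrounds.

You can then write that FASTKD2 is required for normal 16S rRNA levels and mitochondrial translation in these cells, and that its five relatives, at their usual levels, do not fully substitute for it.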